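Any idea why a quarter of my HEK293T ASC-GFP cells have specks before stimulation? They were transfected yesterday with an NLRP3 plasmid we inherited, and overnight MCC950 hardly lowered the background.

Most likely you are overexpressing NLRP3, which readily nucleates ASC in HEK293T cells and can respond poorly to MCC950. These are the causes I'd consider, in order.

1. There is too much plasmid. Titrate about 5 to 200 ng per well of a 24-well plate, keeping total DNA constant with empty vector, and image at 16 to 24 hours.

2. ASC-GFP is aggregating by itself. High expression and transfection stress both encourage this, and MCC950 won't help. Sort dim cells or thaw an earlier passage, and avoid overconfluence.

3. The plasmid carries an activating variant, truncation or oligomerizing tag. Since it is inherited, get the whole plasmid sequenced now.

4. The drug arrived too late or has deteriorated. MCC950 won't dissolve existing specks, so add a fresh aliquot at 10 µM when you transfect.

One plate should separate these. Compare untransfected cells, empty vector and the NLRP3 titration, with and without MCC950. Specks without NLRP3 implicate the reporter or transfection, background that falls with dose suggests overexpression, and persistence at low doses makes the construct suspect.

Aim for roughly 5% background or less, with a clear rise after an hour of 10 µM nigericin. If no dose gives that window, make a stable line with low or inducible expression of verified NLRP3.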